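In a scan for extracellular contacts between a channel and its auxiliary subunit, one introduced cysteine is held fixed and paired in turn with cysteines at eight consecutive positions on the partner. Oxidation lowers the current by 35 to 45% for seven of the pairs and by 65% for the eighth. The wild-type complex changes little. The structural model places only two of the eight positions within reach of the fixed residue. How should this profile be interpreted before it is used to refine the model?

The shared 35 to 45% loss most likely comes from the fixed cysteine itself, leaving the eighth pair as the only candidate for a specific contact. Consecutive residues face different directions, so seven similar effects suggest something common to all the constructs. Wild type cannot control for this because it lacks the fixed cysteine, which might be oxidized directly or bond to a native cysteine or its own copy. Peroxide, if you used it, can inhibit strongly through one unpaired cysteine, possibly by forming sulfinic or sulfonic acid, which DTT cannot reverse.

If the background and the extra effect are independent, the eighth pair retains 35% of its current against a background of about 60%, an additional inhibition of roughly 40%. This is approximate, since linking and side oxidation compete for the same thiol. The effect is worth pursuing, but could also come from the eighth cysteine alone.

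I would make these checks before refining anything:

- Record the fixed cysteine with the wild-type partner. A loss near 40% would explain the plateau, making this the quickest decisive experiment. If it resists DTT, suspect side oxidation.
- Test the eighth cysteine without the fixed one, along with one or two plateau positions. The double mutant should retain less current than the product of the fractions retained by its singles.
- Compare rates under milder oxidation and test reversal with fresh 10 mM DTT. A close pair should usually react faster, a difference that long exposures can hide. Try 1 µM copper sulfate for about 40 seconds, which may link a close pair without the background loss. Check wild type and the singles first, since copper inhibits some channels directly.
- Look for a reducible channel-auxiliary subunit adduct on a nonreducing blot, blocking free thiols with NEM before lysis.

If the fixed cysteine alone is unaffected and several pairs form adducts, the segment is probably mobile and oxidation is trapping transient encounters. Rates will then be more informative than endpoints.

If only the eighth pair passes, use it as one loose restraint, with beta carbons able to approach within about 4 to 6 Å. It supports the model if it is one of the two predicted positions. Otherwise, confirm it with a second fixed cysteine before shifting the register. Do not treat the other seven as either contacts or exclusions, since a crosslink can be functionally silent.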